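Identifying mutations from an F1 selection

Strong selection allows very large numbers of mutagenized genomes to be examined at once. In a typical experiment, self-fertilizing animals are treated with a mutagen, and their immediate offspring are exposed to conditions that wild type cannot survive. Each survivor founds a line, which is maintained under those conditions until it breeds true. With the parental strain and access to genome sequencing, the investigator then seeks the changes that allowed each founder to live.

It is tempting to assume a dominant allele and search the finished line for homozygous variants. However, two recessive loss-of-function mutations in one pathway or complex can produce a phenotype in a double heterozygote. This is called nonallelic noncomplementation.

Such a genotype is unstable. If one mutation suffices when homozygous, selection can fix it, leaving a partner in an essential gene to be purged. When neither selection nor linkage preserves the partner, its carrier frequency among fertile animals after n selfing generations is 2/(2^n + 1), roughly 6% after five. A line can thus breed true and be rescued by one gene after losing part of its original cause. Of the following steps, the first two matter most.

1. **Sequence early material.** Freeze the founder's first descendants and save DNA. Compare the earliest unbackcrossed stock with the parent, and never reject a variant because later stocks lack it.
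2. **Keep both zygosities.** Include missense, nonsense, splice and frameshift changes, even in essential genes. Allow low allele fractions, and do not presume gain of function.
3. **Map, then knock down.** Test all remaining candidates by RNAi in wild type under selection, regardless of early successes. Partial knockdown can reveal essential genes, but negative results are inconclusive.
4. **Rebuild the leading allele.** Test heterozygotes and homozygotes in a clean background. Transgene rescue together with mimicry by RNAi predicts that heterozygotes will fail, in which case a partner should be sought.
5. **Test the pair.** At the original dose, survival of double heterozygotes but neither single supports an interaction. Score many animals, since survival may be weak.
6. **Preserve the alleles.** Balance those that are lethal or sterile, and genotype thawed stocks.

Partner loss rests on limited evidence, and its frequency is unknown. No partner need be sought when one rebuilt heterozygous allele reproduces the founder's phenotype, and ordinary F2 screens are much less affected.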